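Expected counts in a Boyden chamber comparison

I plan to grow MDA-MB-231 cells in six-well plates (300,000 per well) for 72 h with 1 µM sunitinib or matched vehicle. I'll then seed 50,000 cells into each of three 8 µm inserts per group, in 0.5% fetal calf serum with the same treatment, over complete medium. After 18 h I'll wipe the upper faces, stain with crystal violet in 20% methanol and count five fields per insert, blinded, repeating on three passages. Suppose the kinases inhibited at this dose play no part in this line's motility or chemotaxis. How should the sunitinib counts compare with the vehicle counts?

Let's start with what we actually count: crystal-violet-stained cells on the underside of the membrane. That number depends on how many healthy cells we load, how well they attach and cross, and whether they survive or divide afterwards. We have assumed away an effect of the inhibited kinases on motility, so we need to ask whether anything else could move it.

The main candidate is toxicity, since 90 h is a long exposure and sick cells migrate poorly. To turn 100 cells per field into 70, we would need to lose or disable about 30% of the seeded cells. However, substantial killing of this line generally takes several micromolar sunitinib or more, and at 1 µM we expect mild growth slowing at most. We also recount and seed 50,000 cells per insert, which cancels any difference in growth over the first 72 h. Low serum could raise the free drug concentration, but the cells face it for only 18 h, with serum diffusing up from below. Division during that window contributes little to the comparison: even a 10% slower growth rate would shift counts by only roughly 5%.

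We might also wonder about the drug itself, because sunitinib is yellow, fluorescent and accumulates in lysosomes. That could matter in a fluorescence assay, but it will neither create nor hide a purple cell counted under bright field.

So we should expect the sunitinib counts to be about the same as the vehicle counts, with a ratio near 1 and any small dip probably within the scatter between inserts and passages. Seeding by viable count is sensible, and the design can stand as planned.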